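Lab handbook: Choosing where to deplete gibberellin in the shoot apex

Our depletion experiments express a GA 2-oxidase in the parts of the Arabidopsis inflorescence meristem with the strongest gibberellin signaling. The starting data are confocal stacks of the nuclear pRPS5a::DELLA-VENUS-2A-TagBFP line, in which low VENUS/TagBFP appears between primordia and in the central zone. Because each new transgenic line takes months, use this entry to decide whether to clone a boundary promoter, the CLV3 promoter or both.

Do not choose CLV3 from the raw map. This reporter backbone gives a reduced central ratio even when it carries no degron, so stem cells can look like a better target than they are. The cause is unknown, and the size must be measured in our plants.

1. Grow a nondegradable line with the sensor's promoter, fluorophores, linker and localization, because the decision depends on this comparison. A hormone-insensitive degron matches best but may be silenced, so also make a degron-free version. Confirm meristem expression in the generation you will use.

2. Image both lines identically and calculate R = VENUS/TagBFP per nucleus in one cell layer. Align by primordia and center, preferably with a CLV3 marker, so that equivalent cells are compared.

3. Divide each control's ratios by its peripheral median to remove overall differences between plants. Average matched positions to get B(x), keeping bins fine enough to resolve the stem cells. Display it beside the sensor map.

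4. Compute R′ = R/B(x) and plot C − R′, using one constant above all ratios, such as 3, so that high values mean high signaling. Treat this map as provisional, since the correction is unvalidated and assumes equal multiplicative bias in both lines.

5. Take each plant's center/periphery ratio from uncorrected R. Divide the sensor mean by the control mean, and bootstrap plants from both lines, since plants are the replicates. Count the center as a high-signaling target only if the confidence interval lies convincingly below one. With no control, leave that choice open.

6. Verify that gibberellin treatment lowers the sensor ratio and leaves the control unchanged, because a responsive control would cancel real signal. Seek FRET evidence too, remembering that degradation reflects receptors as well as concentration. Real central gibberellin can coexist with the artifact.

Boundary cloning can proceed from uncorrected data wherever the control is flat. Repeat the baseline for any other reporter design or tissue.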